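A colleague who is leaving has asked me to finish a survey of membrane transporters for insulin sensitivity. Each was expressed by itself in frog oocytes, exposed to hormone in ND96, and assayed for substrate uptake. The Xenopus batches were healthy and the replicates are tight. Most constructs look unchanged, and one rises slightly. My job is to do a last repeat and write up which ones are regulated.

ND96 has 2 mM potassium, and nobody coexpressed a receptor. These results therefore depend on the oocyte's own insulin response, which that little K⁺ can keep nearly invisible. The flat constructs might be capable of severalfold stimulation, and the apparent leader might not stay first.

I will spend the repeat on a side-by-side comparison with K⁺-free solution: 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Any carrier needing external potassium is ineligible. After expression in ND96, rinsed cells get half an hour of insulin at 50 nM to 1 μM and an hour of uptake, if linear, at 25°C. Potassium stays out throughout. Each solution needs separate water-injected and hormone-free groups.

Resting transport may shift differently for each construct, so I want the background-corrected gain, treated minus untreated, next to every fold change. I will only call something negative if phospho-Akt went up, and only for the substrate and direction tested. Positives will mean that regulation is possible, with its physiological size still unknown.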